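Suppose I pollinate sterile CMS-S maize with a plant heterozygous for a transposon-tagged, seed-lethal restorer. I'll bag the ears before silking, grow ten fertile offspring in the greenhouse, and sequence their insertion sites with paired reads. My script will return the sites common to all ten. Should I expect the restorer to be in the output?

Best answer: Stray pollen is the usual suspect, but bagging deals with that.

The weak point is that your script discards candidates before anyone examines them. Hard filters lose real cases that look atypical. In human sequencing, a default read-depth filter can discard a real large deletion, making an affected person seem a mere carrier.

Your equivalent is a causal insertion found in nine plants. It would vanish, and you might blame the tagging.

In CMS-S, many loci can mutate to restore pollen, and only restored pollen fertilises, so an offspring can be fertile through a brand-new restorer. The rate is uncertain, but 2–6% per plant would cost you the gene in roughly 20–45% of attempts.

Keep sites present in at least eight of ten. Confirm absences by PCR, then cross those plants to a known CMS-S heterozygote. Normal kernels mean a nonallelic restorer, so your candidate survives. About half defective kernels count against it.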